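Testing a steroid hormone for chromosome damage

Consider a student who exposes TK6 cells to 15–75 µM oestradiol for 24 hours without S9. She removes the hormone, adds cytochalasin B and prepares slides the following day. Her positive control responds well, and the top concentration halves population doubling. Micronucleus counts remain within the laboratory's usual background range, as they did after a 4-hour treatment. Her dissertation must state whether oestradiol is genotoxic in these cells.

Micronuclei form when dividing cells leave chromosomal material outside their daughter nuclei. Oestradiol holds many TK6 cells in G1, so reduced growth can satisfy the cytotoxicity criterion while relatively few cells divide in its presence. Divisions during recovery happen after the hormone has gone. This may explain why a one-day treatment can miss an effect that two days reveal.

The student should therefore repeat both treatments alongside a 48-hour exposure. She should wash those cultures, add cytochalasin B at 4.5 µg/mL and harvest at hour 71, together with matching controls. Cultures must stay under one million cells/mL. Closely spaced concentrations up to about 75 µM remain a sensible start, since oestradiol gains little toxicity on the second day, but parallel counts without cytochalasin B should confirm about 50% relative population doubling at the top.

A significant, concentration-related increase above historical limits counts even if only the longest exposure produces it. A negative verdict needs all three schedules. Evidence for 48 hours is limited and the optimum is unknown, so she should confirm her comparison in independent repeats.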